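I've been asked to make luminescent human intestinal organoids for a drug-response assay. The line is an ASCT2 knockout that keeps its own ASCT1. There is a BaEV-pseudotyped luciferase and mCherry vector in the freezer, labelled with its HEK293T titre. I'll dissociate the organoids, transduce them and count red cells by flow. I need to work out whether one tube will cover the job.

That label mostly describes entry through ASCT2, which my cells lack. In HEK293T, overexpressed, tagged human ASCT1 admits BaEV vectors hundreds of times less efficiently. Native ASCT1 in organoids may behave differently, but I can't rely on a little extra volume.

Keeping BaEV would mean first testing MOI 0.1, 1 and 3 against ASCT2-positive parental cells, with mock and VSV-G controls, counting at least 100,000 cells each on day 3 and comparing unsaturated titres.

I only need luciferase delivered, though, and VSV-G works without ASCT2. I'll request that version.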